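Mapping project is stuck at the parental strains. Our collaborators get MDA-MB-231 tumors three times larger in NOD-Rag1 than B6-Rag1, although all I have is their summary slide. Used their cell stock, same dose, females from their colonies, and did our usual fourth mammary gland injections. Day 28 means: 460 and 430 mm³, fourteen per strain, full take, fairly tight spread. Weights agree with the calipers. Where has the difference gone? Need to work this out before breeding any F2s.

I'd first suspect the injection site. You matched cells, dose and mice, but used your usual route, and their slide may describe flank tumors. MDA-MB-231 can grow much better in NOD-Rag1 than B6-Rag1 under the skin yet about equally in the fat pad, possibly because the gland supplies support that the B6 flank lacks. With full take, tight spread and matching weights, you haven't simply missed a threefold effect, but your result applies only to the fat pad.

Ask for their protocol and individual growth curves, and check these in order:

1. Where did they inject? If it was subcutaneous, even over the gland, copy that exact placement.
2. Did either lab use Matrigel? It can help cells past the early innate immune attack, where NOD and B6 differ. Match the vehicle and volume.
3. What does their number represent? A later endpoint, or failed B6 takes averaged in as zeros, could produce the gap. So could a small experiment with the strains injected on different days.

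Unless their raw data explain it, run both strains in both flank and fat pad, with eight to ten females per group, one cell preparation, their vehicle and blinded measurements. Ideally, have their operator inject. Test the strain by site interaction.

If the gap returns, map at that site under those conditions, checking F1s for dominance and spread before sizing the cross. If it doesn't appear under their exact protocol, hold off on F2s, because you have no reproducible parental difference to build on.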